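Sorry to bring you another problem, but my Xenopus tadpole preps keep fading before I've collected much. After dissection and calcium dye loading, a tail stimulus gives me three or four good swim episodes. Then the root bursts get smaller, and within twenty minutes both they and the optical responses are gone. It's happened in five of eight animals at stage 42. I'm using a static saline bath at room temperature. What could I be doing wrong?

My best bet is hypoxia in the static bath. Losing both signals suggests the prep itself is failing. Try these in order:

1. Perfuse aerated saline at about 2 mL/min and 17 to 20 °C, checking for pH 7.4. Use carbogen if it is bicarbonate buffered. Recovery with fresh saline implicates the bath.
2. Rest the animal two to three minutes between stimuli just above threshold, since swimming fatigues.
3. Dim the light and shutter between trials. If preps survive in darkness, suspect phototoxicity.
4. Run a dissected, unloaded control. If only that lasts, reduce dye, DMSO and loading time. If it also fades, make a smaller, gentler opening.

If rundown persists, try stage 37/38, which is generally more forgiving.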